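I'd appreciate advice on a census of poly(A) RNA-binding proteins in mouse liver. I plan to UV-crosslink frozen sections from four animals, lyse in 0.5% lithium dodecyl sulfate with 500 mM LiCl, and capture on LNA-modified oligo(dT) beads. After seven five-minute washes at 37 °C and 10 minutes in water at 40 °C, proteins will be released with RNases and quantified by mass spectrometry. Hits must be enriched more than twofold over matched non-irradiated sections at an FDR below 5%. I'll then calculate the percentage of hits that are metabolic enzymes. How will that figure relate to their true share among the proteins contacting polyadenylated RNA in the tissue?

Your percentage should be a reasonable estimate of the enzymes' share among proteins contacting poly(A) RNA, within the range that UV crosslinking and mass spectrometry can detect.

Liver is so rich in metabolic enzymes that it is natural to wonder whether simple carry-through would pad the list. For that to happen, an enzyme would have to survive the purification and also be reproducibly more than twice as plentiful after irradiation. Dodecyl sulfate and high salt disrupt noncovalent associations, and the LNA probe holds the RNA through seven warm washes and the water step, so little free protein remains. Whatever sticks through abundance alone is equally abundant in the matched non-irradiated sections. It should give a ratio near one and fail your cutoff. UV-dependent recovery, by contrast, essentially requires direct contact with RNA.

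Chance hits at your FDR should move the figure by a few percentage points at most. You can report it as the proportion of detected liver poly(A) RNA-binding proteins that are metabolic enzymes.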